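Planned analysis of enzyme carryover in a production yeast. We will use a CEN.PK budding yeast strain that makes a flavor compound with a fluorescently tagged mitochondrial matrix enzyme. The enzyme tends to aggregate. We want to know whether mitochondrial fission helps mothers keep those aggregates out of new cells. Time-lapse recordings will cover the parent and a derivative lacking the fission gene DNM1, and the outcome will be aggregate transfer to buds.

Mitochondrial shape will be assessed before transfer is interpreted. In the BY4741 background, dnm1Δ leaves aggregates of the reporter mitoFluc mainly in mitochondrial nets, and fewer buds inherit them. Additional deletion of the fusion gene FZO1 gives tubular mitochondria and more inheritance than in wild type. Our strain and enzyme need not behave alike, but if they do, two strains alone would wrongly suggest that retention never needs mitochondrial remodeling.

1. We will image the enzyme with a separate mitochondrial marker in the parent and dnm1Δ, recording shape, aggregate location and transfer to buds.

2. If the mutant stays tubular, nets cannot confound it, and we will complete the two-strain analysis.

3. If nets form, particularly with unchanged or reduced transfer, we will withhold conclusions about fission. Our first remedy to try will be dnm1Δ fzo1Δ, made by deleting DNM1 first and integrating the tagged enzyme last. We will confirm that its mitochondria are tubular.

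4. If aggregates still merge in that strain, we will try dnm1Δ mgm1Δ, which cannot fuse inner membranes. In BY4741 with mitoFluc, this combination nearly stops clustering and gives the highest inheritance of these genotypes.

5. To follow merging, we will use inducible expression. With estradiol-inducible mitoFluc in BY4741, 1 µM β-estradiol yields aggregates in about 90 minutes, and tracking works from 120 to 210 minutes. We will take these as starting settings and adjust them to our enzyme.

6. The primary outcome will be buds receiving any aggregate divided by all buds scored. We will then compare mothers with matching aggregate counts to see whether number explains any difference.

If nets form, the report will present dnm1Δ, the only mutant lacking just a fission gene, beside the double mutants. We will attribute their results to the joint loss of fission and fusion.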